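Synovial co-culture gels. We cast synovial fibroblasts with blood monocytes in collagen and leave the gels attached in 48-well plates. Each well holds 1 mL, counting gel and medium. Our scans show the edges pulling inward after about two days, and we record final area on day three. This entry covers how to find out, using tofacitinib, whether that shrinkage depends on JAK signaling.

1. Cast drug-free gels for vehicle, 0 h and 24 h arms, because early dosing may not cover later signaling.
2. Add 1 µM tofacitinib at the assigned time, giving other wells vehicle. Keep the existing medium to preserve secreted factors.
3. Judge JAK dependence chiefly from the 24 h arm. Delayed addition can largely block contraction that survives dosing at casting.
4. Test timing afresh for other drugs, because TGF-β receptor inhibition shows the reverse pattern.
5. Try neighboring times too, since the evidence for 24 h is limited.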